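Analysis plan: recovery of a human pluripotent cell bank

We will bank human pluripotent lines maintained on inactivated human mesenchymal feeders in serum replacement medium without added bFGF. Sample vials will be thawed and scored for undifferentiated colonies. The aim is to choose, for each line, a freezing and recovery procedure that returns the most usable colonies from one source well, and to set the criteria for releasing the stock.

The default will be to freeze Accutase single cells and recover them without added bFGF. Conventional clump freezing is meant to protect cells from isolation, but scraped collagenase clumps give fewer colonies for H1, H9 and DF19 on adipose mesenchymal feeders in 20% knockout serum replacement lacking ROCK inhibitor. Under those conditions, bFGF also depresses single-cell recovery, increasingly so up to 4 ng/ml.

1. We will record each culture's line, feeders, medium and current harvest. Those matching the conditions above will take the default. Any others, including those harvested as gently lifted clumps, will first undergo the comparison in steps 4 to 6.

2. We will check pluripotency markers and karyotype before banking. DF19 needs particular attention, because it recovers less well and can gain an extra chromosome 12 during long culture on these feeders, with or without bFGF.

3. For the default, we will dissociate with Accutase according to the manufacturer's protocol, freeze one well per vial, and thaw onto mesenchymal feeders for 12 days with no bFGF supplement.

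4. For the comparison, we will freeze matched wells as single cells and as the usual clumps. Equal fractions of each will be thawed into triplicate wells, both with and without bFGF, so that yields refer to the same amount of starting culture.

5. No later than day 12, and before colonies merge, we will count undifferentiated, alkaline phosphatase-positive colonies and estimate their total area. Area guards against favoring many tiny colonies that amount to less material. These measures rank the procedures and leave the mechanism unresolved.

6. We will adopt single cells if the count is higher and the area is no smaller, and otherwise retain clumps. We will omit bFGF only where yield improves without increased differentiation. Poor recovery from both harvests will trigger troubleshooting.

7. Because yield does not establish quality, we will repeat the marker and karyotype checks after recovery and release the stocks that pass.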